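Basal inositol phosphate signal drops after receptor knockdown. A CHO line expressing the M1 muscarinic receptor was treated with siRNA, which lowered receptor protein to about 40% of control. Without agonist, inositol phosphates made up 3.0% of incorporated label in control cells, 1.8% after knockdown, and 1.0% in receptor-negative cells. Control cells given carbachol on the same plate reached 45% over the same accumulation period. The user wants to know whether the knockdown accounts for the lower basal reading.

Yes, it does, and ordinary proportional scaling is appropriate.

Scaling by protein fails when a strongly constitutive receptor, such as US28, appears to drive its pathway close to the ceiling without ligand. Much of that receptor is then spare, and a tenfold reduction can leave about half the signal. Here, carbachol takes the same cells from 3% to 45%. Basal activity therefore uses only a small part of the available G protein, phospholipase C and labeled substrate, so the unstimulated wells are far from that ceiling.

Subtract the receptor-negative reading from both basal values, and divide the knockdown result by the control result. This gives (1.8 − 1.0)/(3.0 − 1.0) = 0.40. Compare that with the fraction of protein remaining, which is also about 0.40.

Report that basal signaling fell by about 60%, in line with the loss of receptor, and give the variation between replicates as usual. The assay needs no repair, and this conclusion does not call for an expression titration.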